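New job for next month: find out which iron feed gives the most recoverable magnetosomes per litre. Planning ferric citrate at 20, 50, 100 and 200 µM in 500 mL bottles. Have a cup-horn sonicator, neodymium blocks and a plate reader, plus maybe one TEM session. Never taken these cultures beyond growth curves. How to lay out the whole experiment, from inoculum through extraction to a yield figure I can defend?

I'd run three independent cultures per concentration and report mg of recovered magnetosome iron per litre. Assuming Magnetospirillum, expect a plateau around 50 to 100 µM.

1. Passage three starters twice in low-iron medium. Split each across all four concentrations at OD565 0.02, adding a no-added-iron control.
2. Grow microaerobically at 28 to 30 °C with identical fill volumes, closures and shaking, since oxygen can outweigh iron.
3. Harvest in early stationary phase, recording volume and OD. Pellet at 8,000 g for 15 minutes, wash, and resuspend at equal density in 10 mM HEPES, 1 mM EDTA, pH 7.4.
4. Sonicate chilled, starting with 10 minutes total on-time in pulses. Practise on a spare culture, extending until microscope cell counts fall by about 99%, then count every sample before and after. Unbroken cells follow the magnet and carry nonmagnetosome iron, so poor lysis can mimic higher yield.
5. Capture against the magnets for an hour in the cold, then wash five times with fixed collection times, finishing without EDTA.
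6. Digest aliquots in hot concentrated HCl in a fume hood. Dilute, reduce with hydroxylamine, buffer with acetate and read with ferrozine at 562 nm against matched standards.
7. Plot every bottle and compare by ANOVA with starter as a block. Choose the lowest feed on the plateau.

Process uninoculated 200 µM medium too, to reveal precipitated iron carrying through. Spend the TEM session checking crystals and cleanliness in the winner and the 200 µM preparation. If low-magnification fields show whole cells, sonicate, wash and assay again.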